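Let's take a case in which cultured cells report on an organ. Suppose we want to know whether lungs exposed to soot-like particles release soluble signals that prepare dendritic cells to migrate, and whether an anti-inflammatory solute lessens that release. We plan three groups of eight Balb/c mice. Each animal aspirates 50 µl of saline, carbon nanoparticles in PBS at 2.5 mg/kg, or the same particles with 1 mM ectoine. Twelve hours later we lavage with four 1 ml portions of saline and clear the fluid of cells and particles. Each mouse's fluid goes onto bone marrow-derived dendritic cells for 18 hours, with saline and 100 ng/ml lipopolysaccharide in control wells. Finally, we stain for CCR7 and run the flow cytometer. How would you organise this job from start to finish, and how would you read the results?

I would work backwards from lavage day. Start the marrow cultures in GM-CSF about a week ahead and handle them gently, since disturbance alone matures dendritic cells. Check the particles for endotoxin, disperse both suspensions identically, and stagger dosing so that every mouse is lavaged at twelve hours. Record the recovered volume, keep the cell pellet for neutrophil counts, clear the particles at high speed, and freeze aliquots. Give every well the same proportion of lavage or saline, perhaps a quarter to a half, with matched final serum. After 18 hours, stain CCR7 as your clone requires, often at 37 °C, and gate live, single CD11c-positive, MHC II-positive cells, using a fluorescence-minus-one control.

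One concern is that ectoine could travel in the lavage and suppress CCR7 directly. However, each mouse receives only 50 nmol. Even complete recovery in 4 ml would give 12.5 µM, before allowing for twelve hours of clearance and dilution into medium. Ectoine is a weakly interacting solute generally used near millimolar levels, so it would need to be unexpectedly potent to matter here. Residual particles could also stimulate the cells, but lavage recovers only part of the roughly 50 µg dose, much of it inside macrophages, and proper clearing should leave little.

The design can therefore be read as intended, with each mouse contributing one value for CCR7 intensity and one for percentage positive. First confirm that lipopolysaccharide raises CCR7 above the saline wells. Higher CCR7 with particle lavage than with saline-mouse lavage then indicates soluble lung signals that promote a migratory phenotype. A lower value with particles plus ectoine than with particles alone, at similar viability, indicates that ectoine lessened that activity in the lung. I would expect that ordering, probably with partial reduction. Showing actual movement would take a CCL19 or CCL21 chemotaxis assay.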